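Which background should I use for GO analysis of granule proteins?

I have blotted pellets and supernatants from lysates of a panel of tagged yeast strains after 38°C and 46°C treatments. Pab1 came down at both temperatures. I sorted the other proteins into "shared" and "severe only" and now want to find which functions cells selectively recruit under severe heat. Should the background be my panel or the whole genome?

Lists like yours arise from two filters: entering granules and staying there through lysis. Mild-heat recruits can wash out while Pab1 holds, so "severe only" may reflect sturdiness. Retest that group first, with and without crosslinking. After heating, give intact cells 1% formaldehyde for an hour on ice, add glycine to 0.1 M, wash, and fractionate. Reclassify proteins as shared if their fixed 38°C pellet-to-supernatant ratio exceeds the fixed unstressed ratio. Require visible foci too, since this remedy is only lightly tested. Then use your panel as the background.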